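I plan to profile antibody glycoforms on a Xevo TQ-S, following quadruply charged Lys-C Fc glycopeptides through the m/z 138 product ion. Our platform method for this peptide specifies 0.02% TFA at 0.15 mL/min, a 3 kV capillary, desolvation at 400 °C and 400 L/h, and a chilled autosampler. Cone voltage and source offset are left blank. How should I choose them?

Whenever delicate molecules are heated on their way to a detector, their broken pieces may be counted as original components. With glycopeptides, that makes sialylated forms read low and smaller ones high. It requires a sufficiently harsh source, however, and on your instrument harshness depends chiefly on desolvation temperature and gas flow, with some contribution from capillary voltage.

Your values for all three already lie where fragmentation is negligible for this analyte, solvent and flow. You can therefore tune in the ordinary way. Start with the cone at 40–50 V and the offset at 50–60 V, ramp each, and keep the values that give the best signal.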